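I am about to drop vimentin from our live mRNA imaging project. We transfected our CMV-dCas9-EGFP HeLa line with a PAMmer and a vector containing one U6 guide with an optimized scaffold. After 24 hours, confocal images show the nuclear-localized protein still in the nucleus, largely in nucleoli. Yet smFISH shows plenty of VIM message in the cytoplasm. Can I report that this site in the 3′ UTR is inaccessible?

Calling the site inaccessible would blame the transcript for what is probably a guide shortage. CMV can produce more dCas9 than a lone cassette can load, even with an improved scaffold, and empty protein settles in nucleoli. Retest the same spacer with six full cassettes in tandem on one vector, each running from U6 promoter through terminator, plus your PAMmer. Where practical, switch to Tet-On dCas9 and induce only enough to see nuclei. Requirements vary between lines, so include one-copy and three-copy versions. Fading nucleoli and rising cytoplasmic signal, judged against matched non-targeting controls, would support this explanation.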